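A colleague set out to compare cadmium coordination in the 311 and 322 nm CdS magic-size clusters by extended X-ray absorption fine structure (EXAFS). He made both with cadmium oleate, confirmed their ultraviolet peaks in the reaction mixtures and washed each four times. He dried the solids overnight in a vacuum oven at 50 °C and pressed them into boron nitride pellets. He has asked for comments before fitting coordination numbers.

Remake the samples with phenylacetate as the original ligand, and replace the warm overnight drying with a brief vacuum step at controlled temperature. EXAFS averages over every cadmium atom. Oleate clusters can partly transform into conventional quantum dots while being washed, which would push the fitted sulfur coordination toward the bulk value. Spectra of the reaction mixtures cannot reveal that later damage.

The oven poses a separate risk. At 50 °C, solid 311 nm clusters can become the 322 nm isomer, so the two pellets may now contain the same species. Chilling everything is no cure, because the reverse change can occur at 15 °C. Find how long each powder lasts at its storage and measurement temperatures, and work within that time.

Oleate does not always fail, and findings on the ligand choice differ from lab to lab. Check leftover powder and the new batches by redispersing a little, both after workup and after X-ray exposure. Fit only samples that retain their original narrow peak without extra absorption at longer wavelengths.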